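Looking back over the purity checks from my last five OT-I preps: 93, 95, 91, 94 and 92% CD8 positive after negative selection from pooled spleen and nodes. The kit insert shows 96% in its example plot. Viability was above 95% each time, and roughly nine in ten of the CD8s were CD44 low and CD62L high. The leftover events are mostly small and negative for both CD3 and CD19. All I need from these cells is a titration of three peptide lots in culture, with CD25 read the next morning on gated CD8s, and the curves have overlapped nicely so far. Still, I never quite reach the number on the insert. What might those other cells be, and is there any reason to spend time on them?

There's no reason to spend time on them. A purity of 91 to 95% is normal for negative selection, and the insert shows an example that routine preps often fall a little short of. Your cells are healthy, mostly naive and consistent between preps.

Small events lacking CD3 and CD19 are most likely residual red cells or debris, perhaps with a few NK cells or other leukocytes. Red cells and debris count against your purity if they fall inside the scatter gate, so your purity among leukocytes may already match the insert. If you're curious, add CD45 and Ter119 to the next routine check. Red cells will be Ter119 positive and CD45 negative, and debris will mostly be negative for both.

None of this should affect your comparison. You read CD25 on gated CD8s, and any contaminants are shared by all three lots when you test them on the same prep. OT-I cells can also present the peptide to each other, so the response doesn't depend on those leftover cells. A second round of selection would mostly cost you yield.

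Keep the prep as it is. Provided the curves include the rising part as well as the plateau, their overlap is good evidence that the lots are equivalent in this assay.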